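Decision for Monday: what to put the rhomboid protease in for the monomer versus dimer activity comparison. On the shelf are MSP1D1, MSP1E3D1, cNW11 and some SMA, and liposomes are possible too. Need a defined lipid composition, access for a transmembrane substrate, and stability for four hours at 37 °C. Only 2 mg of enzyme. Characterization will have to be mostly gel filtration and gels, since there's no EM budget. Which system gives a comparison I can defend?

Use cNW11, which offers defined lipids, good thermal stability and room for a dimer plus substrate. MSP1E3D1 is the fallback. MSP1D1 is cramped, SMA can inhibit activity, and liposomes leave association uncontrolled.

Pilot with 100 µg per condition, at one enzyme per ten discs and two per disc. Remove empties through an enzyme-specific tag, gel filter, and estimate occupancy by densitometry against standards (twice the enzyme to scaffold molar ratio). Do this before pooling fractions, since a second copy displaces lipid within the closed belt and two-copy discs may elute later. Two copies needn't be a dimer, so check by crosslinking.

Substrate delivery is the main risk, since transmembrane substrates exchange poorly between discs. Test that first. If necessary, co-reconstitute under reversibly inhibiting conditions, such as low pH, and compare single-turnover rates with a time zero sample.

Normalize to active enzyme, include a catalytic serine mutant, and repeat gel filtration after four hours at 37 °C.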